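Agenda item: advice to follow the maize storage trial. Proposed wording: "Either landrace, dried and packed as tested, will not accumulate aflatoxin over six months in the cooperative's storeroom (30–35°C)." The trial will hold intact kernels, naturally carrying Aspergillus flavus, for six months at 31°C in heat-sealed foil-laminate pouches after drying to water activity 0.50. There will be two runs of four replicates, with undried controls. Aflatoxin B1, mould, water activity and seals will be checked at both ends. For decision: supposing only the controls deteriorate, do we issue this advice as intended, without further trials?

Any new aflatoxin has to come from the Aspergillus already on the kernels. The fungus can survive drying, but it needs a water activity of roughly 0.80 to grow and somewhat more to make toxin. Starting at 0.50, where could it find that water?

Storeroom air is one source, but heat-sealed foil laminate admits very little vapour. A faulty seal could admit more, and the closing checks on seals and water activity would expose that. Respiration is another source, yet kernels this dry barely respire. Insects could produce moisture, but very dry, intact grain in an airtight pouch gives them little chance to multiply.

Could the water already inside gather in one place? The trial runs at 31°C, whereas the storeroom ranges from 30 to 35°C. Warming grain by four degrees raises its water activity by only a few hundredths. Even with the centre of a pouch at 35°C and its wall at 30°C, humidity at the wall would reach only about 70 percent, still too low for this fungus. Condensation would require cooling into the low twenties, well outside the stated range.

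Might the untested temperatures favour toxin production directly? Temperature matters greatly in moist grain, but no temperature in this range compensates for missing water. Differences between landraces should not undo that protection either, since specifying water activity already allows for differences in how their kernels bind moisture.

That leaves the toxin and its measurement. Aflatoxin is stable at these temperatures, so it is unlikely to form and then vanish between samplings. Contamination is patchy, but two runs of four replicates are backed by independent mould and moisture readings, and deteriorating controls would show that the grain could spoil. Measuring only B1 is reasonable because the other aflatoxins also require an active fungus. Toxin present before packing would remain, but the wording promises only that it will not accumulate, and confines itself to the tested preparation and duration.

If only the controls deteriorate, issue the advice as worded, without further trials.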